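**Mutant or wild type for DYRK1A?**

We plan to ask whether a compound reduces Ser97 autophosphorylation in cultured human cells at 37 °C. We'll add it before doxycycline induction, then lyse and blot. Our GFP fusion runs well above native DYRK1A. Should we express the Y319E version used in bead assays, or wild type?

**Best answer**

Endogenous kinase needn't confuse the blot, because your fusion runs separately.

Your question recalls a problem with purified protein, where pausing one reaction can also stall its forerunner. Wild type made in E. coli at 6 °C gains no p-Ser97, probably because cold suppresses earlier tyrosine phosphorylation too. Hence the use of Y319E or Y319D there, as Tyr321 mimics aggregate.

That failure depends on the pause, and you impose none. Your kinase will fold in warm cells, with the compound already present, so there is no missing step to replace.

Use wild type. Add compound or matched vehicle, along with a proteasome inhibitor such as epoxomicin so that kinase left unphosphorylated isn't degraded, induce for about five hours, and harvest into buffer containing phosphatase inhibitors. Then compare p-Ser97 relative to total kinase in the fusion band.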